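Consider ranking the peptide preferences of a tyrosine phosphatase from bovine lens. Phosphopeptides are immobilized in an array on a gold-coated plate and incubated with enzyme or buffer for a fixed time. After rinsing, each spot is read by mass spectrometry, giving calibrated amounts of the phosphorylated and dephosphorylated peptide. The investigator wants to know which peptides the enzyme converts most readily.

A hasty ranking can mistake binding for turnover when activity is read as lost antibody staining, because retained enzyme may conceal the epitope. Here, however, the spectrometer measures the dephosphorylated product itself, which binding cannot create. Masking controls are unnecessary, and the ordinary comparison with buffer is appropriate. For each spot, calculate conversion as product / (product + remaining phosphopeptide), subtract the buffer value, and rank the replicate means. The result describes the enzyme's preferences among the peptides offered, under these assay conditions.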